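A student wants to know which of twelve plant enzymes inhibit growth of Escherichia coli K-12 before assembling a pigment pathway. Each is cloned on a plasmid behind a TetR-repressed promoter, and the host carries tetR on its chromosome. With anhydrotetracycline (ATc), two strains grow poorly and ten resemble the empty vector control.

**Are the ten enzymes harmless?**

That remains unknown. Repression can persist despite extra ATc or reduced TetR, keeping protein below its inhibitory threshold.

**What should she add?**

She should transform all twelve plasmids into cells lacking TetR, dividing each one's colonies per microgram by empty vector's. Normal yields in the uninduced TetR host confirm DNA quality.

**How should she score them?**

Either reproducible inhibition on ATc or a ratio repeatedly below about 0.01 counts. A tenfold drop is unconvincing. This cutoff comes from limited mycobacterial evidence, so she should check it against her replicates.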